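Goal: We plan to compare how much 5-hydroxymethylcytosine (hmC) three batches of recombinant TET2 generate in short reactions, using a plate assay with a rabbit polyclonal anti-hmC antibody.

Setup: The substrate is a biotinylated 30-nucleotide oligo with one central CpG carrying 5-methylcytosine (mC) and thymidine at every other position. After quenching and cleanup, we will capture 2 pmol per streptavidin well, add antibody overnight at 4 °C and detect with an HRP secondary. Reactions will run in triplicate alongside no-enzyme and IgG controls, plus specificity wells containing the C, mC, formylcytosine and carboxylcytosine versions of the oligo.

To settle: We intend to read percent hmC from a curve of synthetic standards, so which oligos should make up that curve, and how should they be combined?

Each substrate molecule has just one modifiable base, so a partly converted reaction is a mixture of oligos carrying either one hmC or none. We can reproduce that by mixing two synthetic oligos. The usual worry, that a few heavily modified standard molecules bind antibody differently from many lightly modified ones, does not apply here.

What matters more is how much hmC ends up in a well. Occupying 2 pmol of sites with one antibody each would take about 300 ng of IgG, which approaches what can physically fit on the surface. Crowding, antibody supply or HRP development could therefore flatten the signal well before 100% hmC. At the bottom, widely spaced oligos may prevent the antibody from holding on with both arms. We should expect a curved response, and evenly spaced standards could leave our short reactions poorly covered.

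Diluting the hmC oligo in buffer alone would change total DNA and omit any weak binding to unreacted mC, so the balance should be the mC oligo. Unmodified C is neither substrate nor product. TET2 can carry hmC onward to formylcytosine and carboxylcytosine, so hmC eventually peaks and falls, but those products should be minor at low conversion. Our specificity wells will show whether the antibody sees them, and they need no place in the curve.

We will use the biotinylated mC substrate and an otherwise identical hmC oligo, premixed before capture at 0, 0.5, 1, 2, 5, 10, 20, 50 and 100% hmC, always totaling 2 pmol per well. The mixtures will go through the same quench and cleanup as the reactions and run on each plate. We will fit a sigmoidal curve and read samples only from its rising portion, diluting any that reach the plateau with mC oligo and correcting for that dilution. We can be quite confident in this design because the standards are nearly the same molecular mixtures as our samples.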